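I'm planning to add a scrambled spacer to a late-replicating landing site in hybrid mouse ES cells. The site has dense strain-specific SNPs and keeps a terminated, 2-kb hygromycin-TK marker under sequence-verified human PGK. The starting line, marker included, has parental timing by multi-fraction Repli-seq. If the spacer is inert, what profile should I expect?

Best answer: Telling the alleles apart is the usual headache, but your SNP density covers that. A resident marker also raises the possibility that the selection gene shifts the very timing you want to read. That takes a cassette capable of advancing replication, probably through elongation. Mouse PGK can do it with even a short transcript, making inert DNA seem active, and human PGK can when it drives a long gene.

You have human PGK on a short, terminated transcript, which is the best-supported default, and your starting line establishes that it is quiet at this site. Keep the cassette and run your normal analysis. Expect the edited allele to stay late, matching its parental profile within replicate variation.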